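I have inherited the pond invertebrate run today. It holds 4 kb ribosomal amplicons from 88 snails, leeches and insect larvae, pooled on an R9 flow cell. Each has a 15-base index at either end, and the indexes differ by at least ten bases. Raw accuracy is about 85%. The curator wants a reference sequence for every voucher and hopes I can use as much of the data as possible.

My first thought is to allow four edits, since twice four plus one is less than ten. But that only protects a correctly located index with at most four errors. These reads can carry more, indels can make different indexes resemble each other, and the search can land in flanking sequence. I could end up polishing a snail with leech reads. I cannot count on those being outvoted: error could go from several bases per amplicon to many dozens, even as coverage improves.

So the matching threshold is the decision that matters most, and I will work in this order.

1. I will demand both indexes with no more than two edits each, setting primer tolerance separately.
2. I will filter on quality and length before counting. A voucher needs 30 reads, and I want 100 or more.
3. For vouchers under 30, I will try three edits. Any still short go back on the sequencer, however tempting four looks.
4. I will cluster each voucher's reads. Other animals from this pool would suggest index crossover. Fungi or gut contents may have been amplified from the specimen itself, and tighter matching will not remove those.
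5. I will then build and polish each consensus.

Is 100 enough for our pipeline? I can repeatedly subsample a few deep vouchers at several depths and compare the consensuses with independent sequences, scoring with and without indels. I am hoping for about 0.1–0.2% error. If it is still dropping at my planned depth, we sequence more.

The support for these exact cutoffs is narrow, so I will also demultiplex at several settings and stay below the one where wrong taxa or unused index pairs jump. If a well-covered sequence changes on loosening, I will distrust the looser version. Should strict matching cost too many reads, I will order better-separated tags of 20–30 bases next time.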